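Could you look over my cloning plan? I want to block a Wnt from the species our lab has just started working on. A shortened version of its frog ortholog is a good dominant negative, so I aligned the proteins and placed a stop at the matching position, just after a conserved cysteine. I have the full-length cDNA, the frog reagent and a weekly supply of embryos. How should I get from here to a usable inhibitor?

Clone several endpoints together and let the embryos decide. Make your aligned version, one about 12 residues shorter, and other neighbors if affordable, all without added terminal residues.

Alignment matches positions but does not guarantee potency, even with the cysteine retained. Ending 12 residues earlier strengthens truncated human WNT11 yet weakens frog Wnt11b. That knowledge covers only one ortholog pair, so your Wnt needs its own comparison.

Inject equal mRNA doses into siblings, with the full-length ligand and frog reagent as references. Blot for a shared epitope, divide each band by its loading control, and compare with full length. A scarce protein is likely to inhibit poorly.

Then score a phenotype that separates too little signal from too much. For Wnt11 injected dorsally in frogs, inhibition increases absent pitx2c expression, whereas excess mainly makes it bilateral. Gastrulation defects occur either way.

Keep the construct that accumulates well and gives the clearest inhibition. Check it with a second marker and wild-type rescue, and use its own pilot rate to set embryo numbers.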